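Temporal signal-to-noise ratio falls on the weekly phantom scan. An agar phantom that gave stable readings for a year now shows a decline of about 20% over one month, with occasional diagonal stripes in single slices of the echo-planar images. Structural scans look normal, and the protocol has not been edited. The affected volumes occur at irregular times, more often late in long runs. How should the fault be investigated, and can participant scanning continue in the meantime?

The likeliest fault is RF spiking, in which a brief electrical discharge corrupts a point in k-space and puts stripes across one slice. Echo-planar imaging provokes it through strong vibration and gradient heating, which explains the normal structurals and the worsening late in runs. Book a service visit now and pause participant scanning until the engineer has assessed it, since arcing at a gradient connection can worsen and overheat. Stop phantom tests too if there is a burning smell or an unfamiliar noise.

The main candidates are a loose gradient cable or other vibrating hardware, stray metal such as a coin or hairpin in the bore or table, and a poor receive coil contact. Less often, a failing room light or recently installed device is responsible. Inspect the bore and table, reseat the coil plugs, and check what changed a month ago. Leave gradient connections to the engineer.

To separate these, run 15 to 20 minutes of demanding EPI from cold and repeat it warm, using the vendor's spike test or zero flip angle if available. Then repeat with another coil, and with lights and peripherals unplugged. Spikes that follow one coil call for its repair, while those that disappear with a device identify the source. Persistence across coils, increasing with gradient load, points to the gradients or their mountings. Check room humidity against specification as well, usually about 40 to 60%, because dry air encourages static discharge.

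Recalculate temporal SNR without the striped volumes. If it returns to baseline, spikes explain the decline. Otherwise, compare drift and ghosting and try a second phantom, since agar can dry out, although that would not cause stripes. Send the engineer the raw data, affected slice times and weekly trend, as short service tests can miss intermittent faults.

Structural scanning can resume once the engineer clears the system, and functional scanning after several long, warm runs are free of spikes and back at baseline. Meanwhile, screen participant data slice by slice from a few weeks before the decline, censoring isolated bad volumes and repeating badly affected sessions.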